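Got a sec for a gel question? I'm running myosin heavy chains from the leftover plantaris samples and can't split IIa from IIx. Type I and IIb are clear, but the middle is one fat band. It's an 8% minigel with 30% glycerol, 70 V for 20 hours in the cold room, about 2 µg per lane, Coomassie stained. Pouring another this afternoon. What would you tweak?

Load less first. At 2 µg, IIa and IIx can easily merge because they run so close together and both are abundant in plantaris. Try 0.25, 0.5 and 1 µg of one sample beside your usual load, and use colloidal Coomassie or silver if the bands get faint.

For this afternoon, keep the 8% gel and 30% glycerol, and check these too:

- Add fresh 2-mercaptoethanol to the upper buffer, about 10 mM, to limit the reoxidation that blurs bands during long runs.
- Use 50:1 acrylamide to bis, as in the Talmadge and Roy recipe, since crosslinking affects this separation.
- Mix the glycerol thoroughly and degas before pouring so that the gel polymerises evenly.
- Extend the run to about 24 hours at 70 V, making sure the upper chamber isn't leaking before you leave.

If you have diaphragm from the same species, give it a lane, as it contains plenty of both isoforms. A doublet there but not in your dilute plantaris suggests that one isoform is swamping the other. If neither splits, move to a 16 cm gel, or blot duplicate lanes with SC-71 for IIa and 6H1 for IIx.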